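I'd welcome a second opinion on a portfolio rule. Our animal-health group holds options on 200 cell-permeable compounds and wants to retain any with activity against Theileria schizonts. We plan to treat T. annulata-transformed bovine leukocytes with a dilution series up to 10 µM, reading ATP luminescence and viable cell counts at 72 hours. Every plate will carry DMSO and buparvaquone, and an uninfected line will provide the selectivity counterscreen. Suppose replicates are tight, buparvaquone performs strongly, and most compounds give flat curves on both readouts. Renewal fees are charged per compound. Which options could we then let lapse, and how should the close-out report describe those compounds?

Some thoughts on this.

The screen rests on the dependence of transformed leukocytes on living schizonts. Rapid parasite killing stops host proliferation, so a compound acting like buparvaquone should register by 72 hours. Cell counts guard against ATP artefacts, the uninfected line helps identify host toxicity, and the stated permeability makes failure to enter cells a smaller concern.

The portfolio rule, however, asks for any activity against schizonts, and both readouts measure the host. A compound could block parasite replication while leaving the existing schizont able to sustain the signals that drive transformation. Because the schizont has many nuclei and is shared between daughter cells at mitosis, the host could keep dividing for several rounds while its parasite burden shrinks. Three days covers only a few such divisions. Slow action, as is possible with inhibitors of apicoplast maintenance, could similarly leave both curves flat.

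A strong buparvaquone response does not exclude this, since it validates detection of rapid parasite damage. Tight replicates and agreement between the readouts do not help either, because the two share the same blind spot. Most flat compounds are probably inactive, but there is a credible risk that a few real inhibitors are among them, and lapsing an option may be irreversible.

No option should lapse on these curves alone. The flat compounds should first be retested at 10 µM for roughly seven to ten days, with passaging and fresh compound, scoring schizont nuclei per cell alongside host growth. Those that change neither can reasonably lapse, described as showing no detectable antischizont activity under the stated conditions. Any dropped before that test should be recorded as having no effect on infected host cell growth or viability at up to 10 µM over 72 hours, with direct parasite activity undetermined.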